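Two altered amino acids are enough to keep the protein TKS5 off endosomes, the cell's sorting compartments. Both sit in its lipid-binding domain, so lipids seem to be the essential anchor. Taken singly, however, the change that stops lipid binding barely dislodges it. The other does the damage, by ending its association with a membrane protein.

The trouble is general. When two jobs are housed close together, a blow meant for one can land on both, and the experimenter sees only the total.

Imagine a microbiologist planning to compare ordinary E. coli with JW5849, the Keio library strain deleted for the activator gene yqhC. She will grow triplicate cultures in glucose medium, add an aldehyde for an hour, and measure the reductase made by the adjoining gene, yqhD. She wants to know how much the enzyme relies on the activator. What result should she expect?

Her two jobs, making the activator and making the enzyme, are housed along one short stretch of chromosome. The deletion is her double mutation, with activation as the advertised loss and the enzyme gene as the unnoticed one. The analogy alone would only raise a doubt, but this strain is known to lack the start of yqhD. She should expect little beyond the background from other enzymes, whether YqhC is vital or irrelevant.

To learn which, she has to separate the losses. The primers used to build the knockout mark its edges, and finding them in the parent genome reveals the DNA actually removed. She should then make a smaller deletion inside yqhC, leaving yqhD and its promoter untouched, and confirm it by sequencing. Where that strain's activity falls between the parent's and a yqhD knockout's will give her the estimate.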